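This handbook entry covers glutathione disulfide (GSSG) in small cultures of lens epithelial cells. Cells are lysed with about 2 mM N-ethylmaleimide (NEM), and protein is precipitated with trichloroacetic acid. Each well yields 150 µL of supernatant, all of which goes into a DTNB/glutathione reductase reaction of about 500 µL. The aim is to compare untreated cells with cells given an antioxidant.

1. **Add 750 µL of 1-octanol to the supernatant.** NEM inhibits the reductase and must go, but the solvent can inhibit too, probably by dissolving in the sample. At this loading, the customary dichloromethane roughly halves the rate, and chloroform and ethyl acetate are worse. Octanol spares about 95%.
2. **Shake for two minutes, spin for 30 seconds at 10,000 × g and discard the upper phase.** Octanol floats.
3. **Repeat twice with fresh octanol.** Each wash removes about 80% of the remaining NEM. No drying step is needed.
4. **Neutralize with 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base, then assay.** Check the pH on a mock extract, because leftover acidity slows cycling.
5. **Treat blanks and standards identically.** This corrects bias from residual inhibition, although it cannot rescue signal lost to a poor solvent.
6. **Check spike recovery and compare a processed standard with one in buffer.** The solvent figures rest on limited evidence with yeast reductase and need confirming for these cells.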